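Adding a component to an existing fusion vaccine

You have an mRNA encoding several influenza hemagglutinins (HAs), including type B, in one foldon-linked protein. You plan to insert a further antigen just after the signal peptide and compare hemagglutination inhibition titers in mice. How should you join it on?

Most people would first add a longer linker and another foldon. That is not reliable protection, because an upstream antigen can still reduce titers against B, and sometimes against the adjacent HA. Change the position instead. Although strains and partners may differ, default to B HA first, with the newcomer at the C-terminus. If the newcomer may also need a free N-terminus, test both orders or give it a separate mRNA. Whichever you choose, remeasure the response to every antigen, with the unmodified vaccine alongside, before adopting it.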